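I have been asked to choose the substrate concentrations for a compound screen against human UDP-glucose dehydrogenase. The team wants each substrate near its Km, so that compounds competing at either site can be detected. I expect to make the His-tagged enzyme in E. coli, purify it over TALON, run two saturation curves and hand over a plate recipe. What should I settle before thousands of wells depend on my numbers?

My recipe will only be as good as those two constants, and a conventional preparation would inflate both. It would arrive with UDP-4-keto-xylose on most subunits, so we would be screening an enzyme that is already inhibited and slow to start. Extra salt or longer dialysis would not fix that.

I would end up specifying around twice the intended UDP-glucose, since the nucleotide competes with it. Worse, I would specify perhaps ten to twenty times the intended NAD+, a shift that likely reflects the extra cofactor needed to wake the inhibited hexamer. Such concentrations would be well above the clean enzyme's Km and could hide compounds that compete with NAD+.

So I will remove the nucleotide on the TALON column. After the salt and glycerol washes reach baseline, I will pump through glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the absorbance at 260 nm has peaked and settled. Elution with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialysis finish the job.

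I will set the concentrations using stripped enzyme and require the same wash for every screening batch.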